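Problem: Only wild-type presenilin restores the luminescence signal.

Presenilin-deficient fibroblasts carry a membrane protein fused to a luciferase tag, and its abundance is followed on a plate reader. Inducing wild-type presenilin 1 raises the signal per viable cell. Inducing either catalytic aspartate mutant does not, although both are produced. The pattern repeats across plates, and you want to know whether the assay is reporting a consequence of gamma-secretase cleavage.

Add a line expressing presenilin that is inactive but retains both aspartates, such as a PAL-motif mutant. Catalytic aspartates can also be needed to bind and protect a protein that is never cleaved, so replacing either can lower luminescence even when proteolysis plays no part. Equal expression does not exclude this.

1. Verify that the new mutant expresses, localizes and joins the complex normally, without detectably cleaving a known substrate such as APP C99. Try other substitutions if necessary.
2. Read all lines together with an empty-vector control. Calculate the retained effect as (mutant − vector)/(wild type − vector), with its uncertainty across independent inductions.
3. Co-immunoprecipitate presenilin with the reporter in a mild detergent, and express binding per unit of reporter recovered.

If any inactive line scores near one, the signal does not require cleavage. If only the PAL mutant keeps both signal and binding, suspect protection at the active site. If all inactive forms bind but fail to rescue, cleavage is the likelier cause.

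This approach has little precedent beyond one SPPL2c partner, and PAL changes may spoil binding in presenilin. If every mutant loses rescue and binding, record the cause as unresolved.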